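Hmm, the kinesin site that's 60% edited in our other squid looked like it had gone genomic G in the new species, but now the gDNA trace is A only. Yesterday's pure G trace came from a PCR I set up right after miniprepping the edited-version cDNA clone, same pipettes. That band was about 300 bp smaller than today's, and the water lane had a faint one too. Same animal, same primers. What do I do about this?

Yesterday's G was almost certainly carryover from your edited cDNA clone. The shorter band fits a template missing an intron of about 300 bp, and the shared pipettes and water band point the same way. Today's longer, A-only product is the one to believe, so score the site as genomic A and correct any alignment or notes carrying the G call.

Check that today's read contains intron sequence, which confirms its genomic origin. Discard the water, primer dilutions and PCR reagents opened yesterday. Clean the bench and pipette exteriors with fresh 10% bleach followed by water, and from now on set up with filter tips and pipettes that never handle plasmid.

Then repeat once from an untouched DNA aliquot with two water controls, and sequence both strands. Put one primer inside the intron so the clone can't amplify. Run a water control with the original primers too, since that shows whether the plasmid is gone. If the short band persists there, replace the primer stocks, and if it appears only with your DNA, re-extract.

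To learn whether this species edits the site, sequence fresh neural cDNA with water and no-RT controls once the blanks are clean. There the clone would give the same size band and pass for editing.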